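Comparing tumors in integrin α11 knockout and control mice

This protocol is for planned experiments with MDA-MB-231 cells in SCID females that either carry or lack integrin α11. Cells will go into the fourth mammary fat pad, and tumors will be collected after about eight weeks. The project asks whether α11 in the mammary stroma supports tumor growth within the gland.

1. Check the question's scope. General claims about host effects need both flank and fat pad, because either can miss an effect visible at the other. This project concerns only the gland, for which the flank cannot substitute.
2. Use age-matched females, one cell preparation and identical surgery and analgesia, so that handling does not confound genotype.
3. Verify placement and weigh the dissected tumors, since caliper readings can mislead in this tissue.
4. Compare genotypes in the fat pad alone, as planned, and report the result as growth within the gland.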